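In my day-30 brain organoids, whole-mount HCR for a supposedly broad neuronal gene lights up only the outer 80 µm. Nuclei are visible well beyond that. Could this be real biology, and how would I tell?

It could be, but a uniform 80 µm shell makes poor reagent penetration my first bet. Nuclear dyes are small and bright, so seeing them deeper doesn't prove that probes and hairpins got in.

The best test is to cryosection a sibling organoid through its center and run HCR on the sections, including a housekeeping probe and SOX2.

1. If your gene appears throughout, the problem is technical. Cut an already stained organoid and image the cut face. A dark center indicates poor penetration, so try 10 µg/mL proteinase K for 10 to 30 minutes, postfix, and extend probe and hairpin incubations. A bright center indicates optical loss, so clear with fructose-glycerol and use a matched objective.
2. If the interior has housekeeping signal and SOX2-positive rosettes but lacks your gene, the pattern is probably real. At day 30, neurons often lie outside progenitor zones, though their boundary should follow the rosettes.
3. If the interior lacks housekeeping signal and has condensed or fragmented nuclei, suspect a dying core, although that usually starts deeper. Confirm with TUNEL, and grow smaller or sliced organoids.

Put your gene in the far-red channel, which holds up best at depth. If whole mounts remain stubborn, stain halved organoids or 100 to 150 µm vibratome slices.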